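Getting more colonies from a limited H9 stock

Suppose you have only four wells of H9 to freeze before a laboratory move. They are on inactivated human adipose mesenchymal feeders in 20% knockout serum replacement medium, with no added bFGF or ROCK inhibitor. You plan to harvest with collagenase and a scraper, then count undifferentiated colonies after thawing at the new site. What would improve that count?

Most people would first keep the clumps intact and add bFGF at the thaw. In this culture system, however, scraped collagenase clumps return fewer colonies than cells frozen singly after Accutase treatment. Adding bFGF works against those single cells, whose colony numbers fall as the dose rises to 4 ng/ml.

Change the harvest before you freeze. Dissociate all four wells completely with Accutase, following the product instructions, and give each its own vial. After the move, plate onto mesenchymal feeders and withhold bFGF for the full 12-day recovery.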